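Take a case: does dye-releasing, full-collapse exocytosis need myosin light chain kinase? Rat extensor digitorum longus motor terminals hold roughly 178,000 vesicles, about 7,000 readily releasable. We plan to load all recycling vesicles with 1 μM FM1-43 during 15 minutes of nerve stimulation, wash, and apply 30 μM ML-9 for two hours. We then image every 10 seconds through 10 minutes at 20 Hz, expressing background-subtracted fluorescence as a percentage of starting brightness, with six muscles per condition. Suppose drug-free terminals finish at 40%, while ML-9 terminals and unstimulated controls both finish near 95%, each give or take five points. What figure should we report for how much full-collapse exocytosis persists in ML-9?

Let's convert brightness into vesicles. After subtracting the unstimulated loss, drug-free terminals lose 55 points, or roughly 98,000 vesicles' worth of dye. ML-9 terminals lose nothing measurable, which tempts us to write zero.

But could a small pool be hiding in that bright terminal? Our 7,000 readily releasable vesicles hold about 4% of the dye, and our uncertainty is five points. They could all collapse and empty without our noticing.

We also see each vesicle's dye leave only once. If ML-9 blocks recruitment from the reserve, that small pool could keep fusing and recycling unlabelled. At roughly one cycle a minute, we would get 70,000 full-collapse events for a four-point drop. Complete block and substantial continuing exocytosis would therefore look alike.

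So we can't report a percentage for persisting full-collapse exocytosis, and certainly not zero. We can say that ML-9 reduces net dye loss from the whole pool to undetectable levels, with uncertainty of roughly a tenth of the control response. To settle the question, we should selectively label the readily releasable pool with a brief train, confirm that it stays labelled through drug treatment, and measure its destaining, with endplate recordings to follow continuing release.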